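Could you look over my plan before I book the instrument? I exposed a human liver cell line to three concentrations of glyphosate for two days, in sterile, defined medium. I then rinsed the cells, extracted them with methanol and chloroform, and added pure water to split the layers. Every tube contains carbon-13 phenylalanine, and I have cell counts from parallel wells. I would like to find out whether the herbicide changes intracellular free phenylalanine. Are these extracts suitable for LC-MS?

Yes, run them as they are. Glyphosate calls for caution in plants, where it can raise arogenate. That intermediate becomes phenylalanine in unbuffered extracts and inflates the reading unless the layers are split at pH 10. Your cells are human, so they have no shikimate pathway and make no arogenate. Water was a sound choice.

Inject the samples in random order, identify phenylalanine by its standard's retention time, and calibrate using its ratio to the carbon-13 standard. Divide by cell number, then compare each dose with the untreated wells.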